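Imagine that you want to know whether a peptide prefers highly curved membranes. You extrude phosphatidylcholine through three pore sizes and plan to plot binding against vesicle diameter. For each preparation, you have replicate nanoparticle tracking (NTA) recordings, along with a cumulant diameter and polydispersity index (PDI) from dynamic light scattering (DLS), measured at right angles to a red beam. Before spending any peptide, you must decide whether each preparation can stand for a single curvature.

Above all, take your widths from the NTA distribution while it is still weighted by number. Obtain it by iterative maximum likelihood: begin with a level distribution, and update until the chi-squared comparing predicted and measured histograms of mean squared displacement changes by less than 1%. Divide each count by the total to get pᵢ. Your mean diameter is m = Σpᵢdᵢ, and your relative variance is Σpᵢ(dᵢ − m)²/m². Set these against the DLS diameter and PDI. Ordinarily, the mean is equal or up to 20% smaller, and the two widths differ by 0.05 or less.

Some of you will want to apply the thin-shell intensity weight first. Think of that weight as a window centred near 225 nanometres, which probably hides both tails. You typically end up with only about six tenths of the PDI, and the means match no better. You might then assign one curvature to a broad mixture and mistake overlapping preparations for a peptide with no preference.

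Treat a preparation as narrow only when its unconverted variance and its PDI both say so. Even then, agreement does not prove the true width.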